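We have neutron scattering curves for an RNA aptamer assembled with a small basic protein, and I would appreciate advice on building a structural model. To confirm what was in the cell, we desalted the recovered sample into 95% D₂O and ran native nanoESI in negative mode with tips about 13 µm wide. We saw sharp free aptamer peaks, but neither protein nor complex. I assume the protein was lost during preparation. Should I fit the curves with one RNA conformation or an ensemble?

Establish whether the protein is there before choosing either RNA-only model. Your spray conditions can make a protein undetectable while leaving an aptamer sharp. Heavy water appears to promote so much sodium attachment that protein anions are smeared over many faint peaks, and this can happen despite desalting. If you omit a protein that contributed to the scattering, a flexible RNA ensemble may fit well for the wrong reason.

1. Start with the most informative check. Split the recovered material and exchange the portions identically into H₂O and 95% D₂O, using a membrane that retains both partners. Match their final concentrations. If material permits, include roughly 10, 25 and 50% D₂O.

2. Keep your present tip size and collect both ion polarities from each loading, with no retuning. Repeat with new tips.

3. Tabulate signal-to-noise for the most intense peak of each species, then divide the light-water value by the heavy-water value. Look also for sodium series separated by about 22/z, or 21/z on deuterated sites. A protein loss concentrated in negative mode, with longer series and fairly stable RNA, implicates the solvent. Salting an H₂O sample is not an equivalent test.

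4. Try to recover protein peaks from the deuterated portion with tips near 1 µm and ammonium acetate. Leave in-source activation, around 100 V on some instruments, until last, because it may destroy the complex you hope to see. None of these is likely to restore everything.

5. Measure the amounts separately, for example by quantitative NMR or calibrated gels, and check binding by a mobility shift in the scattering buffer. Spectral intensities can mislead in H₂O too, where a basic partner may mask RNA.

If protein is present and bound, fit a complex or a mixture, assigning each component its own scattering contrast. If both solvents, both polarities and the independent assay show none, begin with a single RNA conformation. Only a handful of analytes underpin this warning, so let your own controls decide.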